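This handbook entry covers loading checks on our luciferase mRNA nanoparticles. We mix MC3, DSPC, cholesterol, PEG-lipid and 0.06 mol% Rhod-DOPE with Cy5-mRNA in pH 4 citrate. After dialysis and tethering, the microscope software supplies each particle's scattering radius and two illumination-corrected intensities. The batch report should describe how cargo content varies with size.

1. Treat rhodamine as a volume signal. The anionic dye probably enters the core with cationic MC3 during acidic mixing, as mRNA does.
2. Expect nearly constant Cy5/rhodamine across sizes. Assuming a shell label would make large particles seem underloaded.
3. Fit log rhodamine against log radius for loaded particles, because the evidence covers few formulations. A slope near 3 confirms volume scaling, while 2 indicates area.
4. Use a labelled PEG-lipid whenever you need cargo per area, because its signal grows as radius squared.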